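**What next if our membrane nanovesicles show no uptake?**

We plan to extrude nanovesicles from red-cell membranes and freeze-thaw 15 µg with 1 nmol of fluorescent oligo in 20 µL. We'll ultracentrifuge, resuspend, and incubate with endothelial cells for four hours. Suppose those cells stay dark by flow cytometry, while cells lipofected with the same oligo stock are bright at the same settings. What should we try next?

**Best answer**

Most people would suspect the dye or the detector, but bright lipofected cells would clear both. I'd ask instead about the stage where only part of the sample goes forward. If the property deciding what is kept also sorts out what you care about, the remainder misleads you. By similar logic, geneticists studying non-recombining sequences can overestimate adaptation when they drop very common variants, because these hold the evidence that harmful mutations hitchhiked.

Your selection is by sedimentation, and its error would be an underestimate. The cells might be dark because hardly any loaded vesicles reached them, and you'd be redesigning a carrier that never got tested.

Natural extracellular vesicles at this scale can lose almost their entire oligo signal to one ultracentrifugation, probably through poor recovery. Extruded ones may differ, so capture a parallel prep on aldehyde/sulfate latex beads before and after the spin, with an oligo-only blank. A steep drop would implicate the spin, and staining a membrane marker should help distinguish lost vesicles from leaked cargo.

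Unless recovery proves good, repeat the uptake experiment unspun. Put the whole mixture into a final 250 µL on the cells, and subtract the signal from wells given 4 µM oligo without vesicles.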